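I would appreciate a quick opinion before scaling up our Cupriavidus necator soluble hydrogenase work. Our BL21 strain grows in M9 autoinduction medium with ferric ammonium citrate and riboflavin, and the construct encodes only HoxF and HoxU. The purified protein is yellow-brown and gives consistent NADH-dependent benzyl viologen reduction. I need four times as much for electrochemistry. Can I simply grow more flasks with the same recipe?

Your construct contains only HoxF and HoxU, the diaphorase module, which carries flavin and iron-sulfur clusters but has no nickel site. Nickel dosing matters when BL21 must mature the [NiFe] center in HoxH. Labs get mixed results there, so anyone making the complete enzyme should check 1 to at least 100 µM in their own strain. Your protein has no such requirement, so go ahead. Grow four times as many flasks with the same medium, fill volume and harvest time, purify as before, and confirm activity with your usual assay.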